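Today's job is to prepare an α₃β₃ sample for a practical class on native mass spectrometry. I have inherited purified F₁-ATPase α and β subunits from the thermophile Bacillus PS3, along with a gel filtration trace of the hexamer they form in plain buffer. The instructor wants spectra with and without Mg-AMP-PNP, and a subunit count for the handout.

Does the choice of analogue need any special attention? It would if ring formation depended on nucleotide, as it can in mesophilic F₁, where AMP-PNP may leave the complex one αβ pair short. Results on that are mixed between labs, and I would check it directly with such an enzyme. These subunits already form hexamers in plain buffer, however, so I can follow the ordinary procedure without an analogue screen.

I will mix α and β in equal molar amounts under the conditions on the trace and collect the hexamer peak. After exchanging it into ammonium acetate, I will add AMP-PNP and magnesium to half. Both halves will be measured with the same gentle settings.

The target mass is 3[M(α) + M(β)], including any tags, or roughly 320 kDa. Bound ligand and adducts should make the treated sample slightly heavier and its peaks broader. Once I have checked both charge series against that value, I can put three α and three β on the handout.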